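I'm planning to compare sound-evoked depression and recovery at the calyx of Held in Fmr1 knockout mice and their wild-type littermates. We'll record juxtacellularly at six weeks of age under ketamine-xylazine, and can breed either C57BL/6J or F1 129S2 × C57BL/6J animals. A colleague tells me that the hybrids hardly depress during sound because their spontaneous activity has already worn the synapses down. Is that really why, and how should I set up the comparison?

That explanation is possible but unproven. Hybrid cells do fire spontaneously about twice as fast and depress very little, but their synapses might resist depression intrinsically.

Either way, breed on C57BL/6J, since hybrids leave too little depression to measure recovery from. Record each cell's spontaneous rate, divide its end-of-burst EPSP rate of rise by the pre-sound value, and fit recovery across silent gaps with one exponential. Wild-type cells below 20 Hz depress most, losing about 40%. Pooling can roughly halve a genotype difference, so compare knockouts with littermates separately below and above 20 Hz.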